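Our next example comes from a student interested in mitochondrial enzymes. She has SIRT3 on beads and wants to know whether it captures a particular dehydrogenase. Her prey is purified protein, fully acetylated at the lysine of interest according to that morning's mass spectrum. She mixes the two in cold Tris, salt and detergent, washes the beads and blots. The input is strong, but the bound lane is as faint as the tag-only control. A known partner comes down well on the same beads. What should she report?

Ordinarily you would report no detectable binding, and that reading can mislead when the prey comes from untreated cells. Their sirtuins may already have removed the group your bait recognizes, so you would give living cultures 10 mM nicotinamide for 24 hours, with untreated ones beside them.

But look at her prey. It is purified and demonstrably acetylated, and her buffer supplies no NAD⁺ for deacetylation. There is nothing to restore. She should go ahead and report no stable binding under these conditions. Whether SIRT3 acts on it during brief encounters is a question for an enzyme assay.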